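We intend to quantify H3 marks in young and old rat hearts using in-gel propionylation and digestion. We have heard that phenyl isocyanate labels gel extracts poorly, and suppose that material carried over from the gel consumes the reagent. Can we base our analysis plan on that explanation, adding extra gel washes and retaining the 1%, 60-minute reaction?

**Rationale.** The plan cannot rest on that explanation. This recipe does leave appreciable unlabeled peptide in such extracts, weakening the peaks to be quantified, but the cause is unknown. Carryover is possible, as are reagent quality, pH and peptide load, so extra washing may not help.

Using 5% phenyl isocyanate (PIC) for 90 minutes is known to label more extensively. Because concentration and time both change, either could provide most of the benefit, and improvement would not establish that carryover was responsible.

**Data handling.** Some peptide may still escape labeling. N-terminal PIC (+119.0371 Da) will therefore be a variable modification, keeping both forms visible. The age groups will be compared using labeled peak areas.

**Preparation.** Peptides will be extracted without formic acid and brought to 10 µl in 100 mM triethylammonium bicarbonate, pH 8.5. In a fume hood, every heart sample will receive 3 µl of freshly prepared 5% PIC in acetonitrile. We will incubate for 90 minutes at 37 °C, then acidify and desalt.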